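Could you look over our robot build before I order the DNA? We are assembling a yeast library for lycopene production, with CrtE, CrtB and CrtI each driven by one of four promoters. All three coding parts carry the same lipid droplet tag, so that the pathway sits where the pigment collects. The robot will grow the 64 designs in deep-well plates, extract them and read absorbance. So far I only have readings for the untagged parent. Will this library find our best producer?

Make the tag optional, and run a small plate of single fusions before varying promoters. Anchored proteins appear to compete for limited droplet surface. Every design in your library carries three, so even the winner could fall well below a strain with one, and your plates would never reveal it.

Start with CrtI, since its substrate, phytoene, is the most hydrophobic. Load replicate wells with the parent, CrtI facing the cytosol, CrtI facing the droplet interior, and CrtE facing the cytosol. Leave the other enzymes untagged and hold promoters constant. You can make oriented tags by removing one arm of a droplet protein's hairpin, keeping the hinge with its proline and positive residues. Confirm location by microscopy and orientation by proteinase K protection.

In the next run, pair only the fusions that helped, and put the best single fusion on every plate as the score to beat. Results differ between labs, and co-anchoring sometimes costs nothing, so let those wells decide. Then vary promoters around the winning arrangement.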